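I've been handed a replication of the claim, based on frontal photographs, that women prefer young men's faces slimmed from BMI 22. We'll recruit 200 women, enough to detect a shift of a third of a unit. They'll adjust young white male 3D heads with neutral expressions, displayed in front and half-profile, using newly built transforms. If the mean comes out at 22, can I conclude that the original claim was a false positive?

The stock objection to a null is low power, but our sample could detect much less than the claimed slimming. What bothers me is that I'd be comparing two estimates, each made under its own single procedure. Each standard error counts the differences among observations and treats the procedure as given, so two sound results can sit many standard errors apart.

I remember this from models of eye movements. Their fits depend on random starting values, which the usual significance test leaves untouched, so the same recordings can give a convincing effect under one seed and nothing under another.

What goes untouched here is the display. Ours should push settings upward, and I could end up dismissing a perfectly repeatable photographic result.

Faces like these are set roughly 1.4 BMI units heavier in two-view 3D than in frontal photographs, while replacing raters or the men behind the transform hardly registers. The evidence is slender and offers no mechanism, but 22 is just what I should expect if the original claim holds for photographs.

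So I couldn't call it a false positive. I'll add frontal photographs of the same men, run both formats on every rater in randomized blocks, and judge the replication by testing the photographs alone against 22. The paired difference will tell me whether the preference carries over to 3D.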